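An artery that relaxes further with a lipase inhibitor seems to show that the enzyme normally destroys a relaxing lipid. That reading may be wrong. At concentrations borrowed from cell culture, these inhibitors reportedly relax rat arteries with no lipid added, by an unknown mechanism.

A mouse that heals differently after abdominal clodronate liposomes seems to show what its abdominal macrophages do. But the liposomes enter the circulation and destroy most liver macrophages too, so either loss might be responsible. These cases share a mistake in reasoning: the intervention's purpose is taken for a full list of its effects.

**Worked case**

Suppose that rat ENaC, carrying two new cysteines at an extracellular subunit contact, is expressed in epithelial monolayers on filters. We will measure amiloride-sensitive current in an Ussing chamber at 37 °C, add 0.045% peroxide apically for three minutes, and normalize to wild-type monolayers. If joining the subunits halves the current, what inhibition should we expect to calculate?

This design also equates applying a reagent with performing one operation, and any unlisted effect in the same direction will enlarge the result. Joining the subunits is the purpose, like protecting the lipid or emptying the abdomen of macrophages. Oxidizing either cysteine separately is the unlisted effect, and wild type lacks both residues. The calculation could therefore exceed one half, making the contact seem more influential than it is.

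For these monolayers, that remains a suspicion. In mouse ENaC in oocytes, peroxide can inhibit strongly through a single unpaired engineered cysteine, and DTT does not bring the current back. A true effect near one half can then look like two thirds.

Prepare monolayers of both single mutants, and check for excess loss that persists after washing and two minutes of 10 mM DTT. Also try 1 µM copper sulfate for about 40 seconds, which can link the mouse pair without inhibiting controls. Because copper sensitivity differs between species, test wild type first, then the three mutants. Adopt the copper estimate if only the double responds, with a change that withstands washing and reverses in DTT.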